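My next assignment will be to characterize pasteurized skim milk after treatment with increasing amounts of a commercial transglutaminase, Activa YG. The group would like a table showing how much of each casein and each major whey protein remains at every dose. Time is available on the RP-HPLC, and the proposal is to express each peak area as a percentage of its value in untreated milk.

The detail that catches my eye is that the whey figures would come from milk containing the enzyme preparation. In this system, the major whey monomer bands fade with dose on non-reducing SDS-PAGE while the HPLC whey peaks can grow. My table could show more than 100% remaining for a protein whose monomer is being lost. Cross-linked material eluting under those peaks is a likely reason, though it is unproven.

The whey conclusions must therefore rest on a gel, and I will work in this order.

1. I will dose portions at 0, 1, 2 and 3 U/g protein, hold them all at 50 °C for 30 minutes, and inactivate them at 63 °C for 30 minutes. The heated zero-dose portion is my essential reference.

2. I will keep another enzyme-free portion out of the 63 °C step. That heating alone has a negligible effect, and this lane lets me separate it from the preparation's effect.

3. I will load equal amounts of protein on a non-reducing 4–20% gradient gel with milk protein standards, and compare each lane's whey monomer bands with my reference. A second RP-HPLC method cannot replace this, since it may just send some peaks up and others down.

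4. I will use HPLC for the casein monomers, expecting their peaks to fall with dose and κ-casein to fall proportionally most.

5. Before writing that cross-linking explains either whey change, I will put milk with matching doses of previously inactivated enzyme through HPLC and the gel, since other ingredients could be responsible. I will add a reducing gel to check for disulfide aggregation.

The gel gives a qualitative answer, so calibrated densitometry is what I will try first if the group needs whey percentages. My table will take its casein values from HPLC and its whey descriptions from the bands, with "preserved" entered only where the gel supports it.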